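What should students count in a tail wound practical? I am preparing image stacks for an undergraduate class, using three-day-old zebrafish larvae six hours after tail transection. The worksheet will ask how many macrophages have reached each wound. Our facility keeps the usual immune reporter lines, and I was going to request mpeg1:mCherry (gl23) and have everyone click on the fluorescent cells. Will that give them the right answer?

Ask the facility to cross gl23 with mpx:GFP (i114), so that neutrophils show up green. The red line marks some neutrophils as well as macrophages, and students who click on everything red will overestimate the answer. Of every seven fluorescent cells at these wounds, about one will be both red and green. Have the class step through single slices to separate overlapping cells, then record any cell filled evenly with both colors as a neutrophil. On the worksheet, define macrophages as red cells with no green, or with green confined to inclusions.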